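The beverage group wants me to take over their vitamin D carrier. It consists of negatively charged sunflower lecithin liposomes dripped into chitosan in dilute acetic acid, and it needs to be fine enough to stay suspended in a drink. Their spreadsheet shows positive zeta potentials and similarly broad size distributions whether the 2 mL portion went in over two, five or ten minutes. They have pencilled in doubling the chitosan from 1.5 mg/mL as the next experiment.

I notice that even their shortest addition takes minutes. With chitosan, the earliest liposomes become positive and could grab the negative ones that follow. That might spoil all three batches equally while still giving a convincing zeta potential.

My first job is therefore to get the addition down to seconds. I'll size the plain liposomes, keep chitosan at 1.5 mg/mL and stir vigorously. Then I'll make replicates using the two-minute drip, an eight-second delivery (2000 µL at 250 µL/s) and one fast squirt. I want the lowest repeatable diameter and polydispersity, backed by electron micrographs. The case for speed rests on Eudragit S100 and is untested for chitosan, so I have to see for myself. If the squirt does no better either, I can stop worrying about rate.

Doubling the polymer can wait. Too little chitosan lets vesicles clump, but more can make them larger and less uniform. If trouble remains, I'll compare 1, 1.5 and 2 mg/mL with everything else unchanged, then try more dilute liposomes or stronger stirring.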